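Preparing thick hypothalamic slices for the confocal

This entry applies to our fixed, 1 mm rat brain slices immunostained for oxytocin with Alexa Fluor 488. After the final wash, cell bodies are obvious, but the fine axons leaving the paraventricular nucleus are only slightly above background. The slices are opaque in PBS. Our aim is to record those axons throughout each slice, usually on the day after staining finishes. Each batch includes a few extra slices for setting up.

1. Choose a medium low in iohexol, because this decision matters most for faint axons. Iohexol (Histodenz) and similar iodinated compounds dim xanthenes such as Alexa Fluor 488. The more there is, the less signal you collect, so RIMS, at 80-88% w/v, is best kept for strong labels. Begin with OPTIClear, whose 32% causes milder dimming.

2. Weigh out 3.2 g iohexol and 2.0 g N-methylglucamine, add 2.05 mL 2,2'-thiodiethanol (TDE), and dissolve in a little water. Titrate to pH 7-8 with hydrochloric acid and fill to 10 mL. TDE matches lipid-rich compartments, while N-methylglucamine helps the mixture enter dense protein. The final refractive index is 1.47-1.48.

3. Record reference images of the extra slices in PBS. Without this baseline, you cannot distinguish poor staining from signal lost to the medium.

4. Immerse one extra slice per candidate medium in at least triple its volume, with gentle mixing at 37 °C. Six hours is normally enough for OPTIClear to penetrate 1 mm. Mount in the same liquid to avoid an index mismatch.

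5. Revisit the same surface axons without altering any settings. Calculate retention as (axon minus background in medium)/(axon minus background in PBS). Deeper measurements would mix dimming with improved transparency.

6. Check contrast at the deepest required plane, both immediately and after the expected delay. Experience with OPTIClear comes largely from human brain and dye tests, so our preparation needs its own check.

7. Process the batch in the brightest medium that gives enough depth, and image promptly. Keep immersion times equal so that slices remain comparable.

8. Move finished slices back to PBS, because long storage in the medium weakens the signal.

9. If axons remain too faint, consider the non-xanthene Alexa Fluor 647 for the next batch. Antifade is unlikely to rescue them, since faster bleaching does not seem to cause the loss.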